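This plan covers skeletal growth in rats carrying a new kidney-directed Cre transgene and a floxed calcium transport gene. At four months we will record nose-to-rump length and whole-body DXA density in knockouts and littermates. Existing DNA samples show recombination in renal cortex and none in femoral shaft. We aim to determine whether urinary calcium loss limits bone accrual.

Before attributing either outcome to kidney, we will test spine separately for excision in several rats, score tails from birth, and radiograph all animals for vertebral wedging or fusion. Femur cannot represent the spine, whose embryonic origins differ. In mice, γGT-Cre can recombine in spine while long bone tests negative. Whether our rat driver does so is unknown.

If spine is positive, length and whole-body density will be reported as potentially confounded, because local malformations can alter both. Our conclusion will then rest on excision-negative limb bones together with mineral and hormone measurements.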